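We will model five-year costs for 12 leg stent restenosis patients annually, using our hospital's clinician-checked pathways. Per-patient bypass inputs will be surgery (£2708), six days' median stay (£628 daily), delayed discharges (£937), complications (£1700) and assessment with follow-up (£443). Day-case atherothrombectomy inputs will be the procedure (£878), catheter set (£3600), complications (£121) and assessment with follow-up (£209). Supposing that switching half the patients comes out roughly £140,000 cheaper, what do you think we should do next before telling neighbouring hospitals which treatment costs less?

Go ahead and share that atherothrombectomy is cheaper on these pathways, including the inputs so that neighbours can substitute their own.

Bypass totals £9,556 per patient against £4,808, so switching 30 patients over five years saves £142,440 before discounting. Another hospital might well discharge bypass patients sooner than your six days, but each day removes only £628 from a £4,748 gap. A three-day stay still saves £2,864 per patient, or about £86,000 overall, and even removing all six days leaves bypass £980 dearer. Length of stay therefore changes how much is saved without changing which treatment costs less, and you need not gather other hospitals' stay data first.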